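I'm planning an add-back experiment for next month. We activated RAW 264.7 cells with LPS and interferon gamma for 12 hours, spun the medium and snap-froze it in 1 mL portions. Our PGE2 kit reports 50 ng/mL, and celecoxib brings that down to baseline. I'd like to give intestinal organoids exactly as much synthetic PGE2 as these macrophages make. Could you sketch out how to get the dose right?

An exact match calls for isotope-dilution liquid chromatography with tandem mass spectrometry. Your kit may be counting related prostanoids as PGE2, and celecoxib cannot rule that out because it blocks their production as well.

First, have the lipidomics core put 3 ng of PGE2-d4 into each portion before extracting the lipids. They should monitor m/z 351.2→271.1 and 355.2→275.1 in negative mode for the natural and labeled compounds. PGD2 also appears in the first channel, so standards must show that it separates on their C18 column.

Next, convert the natural-to-labeled area ratio to ng/mL using calibrators run alongside, with blanks and spiked medium as controls. Give the organoids 2.84 nM for every ng/mL found.

Experience with these kits is mixed, so also divide the kit's result by the core's for sister portions. A ratio close to one supports using it under these conditions.

Should the core be unavailable, start at 142 nM and descend in threefold steps over about a hundredfold range, presenting this as a titration from a probable upper estimate.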